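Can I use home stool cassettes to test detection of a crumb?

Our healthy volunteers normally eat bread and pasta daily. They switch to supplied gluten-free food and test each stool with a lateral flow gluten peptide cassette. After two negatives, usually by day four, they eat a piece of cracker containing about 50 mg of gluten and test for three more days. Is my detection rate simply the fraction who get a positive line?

Counting every positive after a negative baseline is the usual approach, but it assumes that the bread and pasta have cleared. An ordinary diet supplies grams of gluten, whose peptides can show up again after several negative days, a week or more after the last meal. A faint line from that source looks like a faint line from your cracker.

Keep people gluten-free for longer than a week and require negative stools as well. Two weeks is cautious, though unproven. For anyone already tested, a positive 0.5–3 days after the cracker that also falls within at least eight days of normal eating is indeterminate. Report your rate with those people counted as detected, then as undetected.

Those windows come from limited evidence with capsules and ELISA, and may differ for food and less sensitive cassettes. To check, add a group that skips the cracker but follows the same negative-stool rule and sampling times. If its positive fraction is c and the cracker group's is q, estimate true detection as (q − c)/(1 − c), assuming independence. That corrects the group rate without identifying any individual's source.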